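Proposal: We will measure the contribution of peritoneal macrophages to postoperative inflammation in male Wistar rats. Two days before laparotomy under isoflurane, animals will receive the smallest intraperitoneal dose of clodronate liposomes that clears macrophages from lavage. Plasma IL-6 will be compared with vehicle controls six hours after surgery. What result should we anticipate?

Review: You are reading a whole-body output after a treatment that several populations can take up. Every contributor it disables will be counted as your target. Platelet researchers meet this with GsMTx-4, a blocker of force-sensitive channels that also inhibits a clot-promoting ATP receptor, exaggerating the channels' role. Here, liver Kupffer cells also make IL-6, so any fall may overstate the cavity's share.

In mice, even 0.0625 mg, which clears cavity macrophages without overt neutrophilia, removes most Kupffer cells within a day and seemingly some omental macrophages. TIM4-negative replacements later disguise the liver's loss. In your rats this is a suspicion, so count liver and omental macrophages at 24 hours and at surgery. If they fall, test rescue with purified cavity macrophages, or attribute the result to depletion across several tissues.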